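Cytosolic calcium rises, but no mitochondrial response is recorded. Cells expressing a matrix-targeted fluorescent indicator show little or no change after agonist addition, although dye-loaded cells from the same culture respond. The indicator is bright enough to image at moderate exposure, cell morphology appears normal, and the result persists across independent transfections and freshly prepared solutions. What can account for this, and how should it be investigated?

The likeliest explanations are that the transfected cells aren't producing the same calcium signal as the dye-loaded ones, or that the signal is too weak to drive detectable mitochondrial uptake. Next come an indicator that is mistargeted or has the wrong affinity, and then depolarised mitochondria. Brightness alone doesn't show that a sensor works.

One experiment separates most of these. Load transfected cells with a spectrally distinct cytosolic dye and record both signals at one or two frames per second. Apply a maximal agonist dose, such as 100 µM ATP or histamine as appropriate, then 5 µM ionomycin in 2 mM calcium, and finally ionomycin in calcium-free buffer with EGTA.

If expressing cells lack a cytosolic response while their neighbours respond, suspect overexpression or transfection stress. Use a half to a quarter as much DNA, wait 48 hours and select dimmer cells.

If the cytosol responds but the matrix sensor moves only with ionomycin, the stimulus may be insufficient, since rapid uptake depends on high local calcium near ER release sites. Add agonist rapidly, work at 37 °C, and replace any low-affinity sensor with one such as CEPIA2mt or mito-GCaMP6f.

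If the sensor reports ATP but not your own agonist, it may still be missing a small rise. A slow ER leak can lift matrix calcium too little for even a moderate-affinity sensor such as 4mtD3cpv. Try a more sensitive one such as mito-R-GECO1 before concluding that there is no uptake, and check matrix pH in parallel, since alkalinisation also brightens it.

If the sensor doesn't rise with ionomycin but falls in EGTA, it was nearly saturated at rest and a lower-affinity version is needed. If it moves in neither direction, check the filters and detector saturation, then sequence the plasmid, because repeated transfections share the same construct. Confirm localisation against MitoTracker too. Poor targeting often improves with tandem targeting sequences.

If the sensor works and a strong cytosolic transient still produces nothing, check membrane potential with about 20 nM TMRM, using FCCP as the depolarised control. The fallback is to permeabilise with digitonin in an intracellular buffer containing respiratory substrates and apply 1 to 20 µM buffered free calcium. Uptake blocked by Ru360 shows that the uniporter works and points to weak ER coupling, whereas no uptake in polarised mitochondria justifies examining MCU and EMRE.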